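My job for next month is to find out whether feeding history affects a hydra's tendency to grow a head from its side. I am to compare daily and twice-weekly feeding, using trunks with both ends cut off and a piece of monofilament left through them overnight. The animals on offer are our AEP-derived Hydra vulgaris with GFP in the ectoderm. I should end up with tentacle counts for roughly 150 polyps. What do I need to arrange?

The first thing I need is an animal that can give the response. Basel and 105 make ectopic oral structures after this operation, but AEP doesn't, and our GFP line comes from AEP. It isn't established whether transgenic descendants fail too. If ours does, I could spend weeks on feeding schedules, get two columns of zeros, and learn nothing about food.

Could I settle it faster with a Wnt qPCR? No, because all three strains raise Wnt pathway expression after 12 hours of impalement. I have to wait for tentacles.

So I'll request Basel now and run a pilot before starting the diets. I need about 30 of ours and about 30 Basel, kept under the same conditions. Basel is there to tell me whether a blank result comes from the line or from the way I'm doing things. I also need some extra polyps to impale whole as negative controls.

At the bench, I'll take the head and foot off each test animal and immediately push 0.3 mm fishing line sideways through the middle of its column. That means cutting and piercing one at a time, so no pieces sit waiting. "Overnight" has to mean 12 hours, so an eight o'clock start in the evening commits me to pulling the lines at eight the next morning. Any animal that has healed around its line comes out of the data. On day four I'll count the ectopic tentacles on each of the rest, ignoring the ordinary crown growing back at the oral end.

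Then I can decide. If the GFP animals respond, I'll start both feeding schedules with them. If neither stock responds, I'll go over my technique and our culture conditions and try again. If only Basel responds, I'll grow up Basel and do the whole feeding comparison in that strain.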